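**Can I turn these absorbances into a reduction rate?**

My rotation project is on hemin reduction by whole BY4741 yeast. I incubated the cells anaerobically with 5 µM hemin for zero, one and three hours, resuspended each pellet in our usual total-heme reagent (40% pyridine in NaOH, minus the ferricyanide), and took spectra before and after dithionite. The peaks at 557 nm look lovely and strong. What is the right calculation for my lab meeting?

**Best answer**

Any number from those spectra is likely to credit your yeast with reduction that happened after the incubation ended. Exposing cells to 40% pyridine drives that peak upward. Membrane damage is the suspected cause, though it is unproven, and there is no known factor to subtract. You will need to repeat the experiment.

Keep the NaOH, since readings are reasonably stable with it at 10–20% pyridine. Still working without oxygen, suspend your pellet in **600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes**, then spin straight away at top speed. Move 500 µL into a clean tube. Now that the cells are out, bring it to 20% with 375 µL of 40% pyridine in 0.2 M NaOH plus 125 µL phosphate-buffered saline.

Seal 900 µL in a cuvette and take four scans within 15 minutes. If they creep up, suspect leakage. Finish with 10 µL of 0.5 M dithionite in 0.5 M NaOH and another scan. Plot 100 × A557 before / A557 after, baseline-corrected, against incubation time, and present the slope.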